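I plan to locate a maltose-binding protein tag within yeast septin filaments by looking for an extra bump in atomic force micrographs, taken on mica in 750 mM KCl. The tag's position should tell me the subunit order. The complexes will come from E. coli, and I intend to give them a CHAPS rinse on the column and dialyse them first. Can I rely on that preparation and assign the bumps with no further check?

No. The rinse is worth trying, but it has not been shown to work. Yes, the concern is real: one yeast septin complex, at least, carries dots about 32 nm apart under these conditions, and you could mistake them for a tag. They are probably host lipid. Deletions cannot identify them, because a domain's cargo leaves with it.

Scan untagged filaments first. If they have dots, extract equal amounts of that complex and a dot-free truncation with chloroform and methanol, including your tagged complex alongside. Run thin-layer chromatography against a buffer blank and phospholipid and detergent standards. Also extract a sample spiked with at most the lipid that the dots' size and number imply.

Can you trust lipid or detergent spots, with a clean blank, as evidence of carry-over? Yes. In that event, try CHAPS, remove it, verify that the complex is whole, and rescan with and without lipid. Loss followed by return points to lipid dots.

If only the spike shows, drop the rinse and locate the tag against the untagged scans.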